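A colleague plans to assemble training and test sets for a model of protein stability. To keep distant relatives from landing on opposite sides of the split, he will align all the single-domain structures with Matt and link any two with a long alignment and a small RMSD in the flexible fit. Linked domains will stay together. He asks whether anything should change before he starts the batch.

Unrelated domains also reach much lower RMSDs once an aligner may bend them. With Matt, bent RMSD is less effective than rigid RMSD at distinguishing remote homologs from decoys, notwithstanding the program's bend penalties. Each proposed link is a homology call, so the plan risks tying together domains that could safely be separated.

The alignments themselves can stay. He should extract their N matched pairs, leave the fragment transformations behind, and compute a fresh RMSD by superposing all matched Cα atoms in one operation on the starting coordinates. This is the essential revision.

Links should then depend on a low value of RMSD − mN. Labeled examples will let him choose the m and cutoff that reject the most random decoys while linking at least 90% of true homologs. He should confirm the rule on separate superfamilies with realistic decoys and examine missed relatives for hinges, since missed links could leak across his split.

I recommend starting the batch once the rigid recalculation is in the script.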